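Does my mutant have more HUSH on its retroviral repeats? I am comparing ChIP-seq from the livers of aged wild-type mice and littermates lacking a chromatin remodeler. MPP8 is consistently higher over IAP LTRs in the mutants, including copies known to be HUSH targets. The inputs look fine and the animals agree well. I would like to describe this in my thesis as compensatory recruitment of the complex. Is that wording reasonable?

Not yet. MPP8 also binds TRIM28-occupied LTRs without HUSH, so it can increase on known targets while the complex disappears. ChIP the defining subunit, TASOR, in both genotypes, using an endogenous tag or a carefully validated antibody. Split your sites by TRIM28 co-occupancy and compare normalized log2(mutant/wild type) for both proteins. Rising TASOR supports recruitment. Falling TASOR with rising MPP8 means less HUSH and more independent MPP8. The evidence comes from mouse embryonic stem cells, so liver needs this direct check. Until then, claim only increased MPP8 binding.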